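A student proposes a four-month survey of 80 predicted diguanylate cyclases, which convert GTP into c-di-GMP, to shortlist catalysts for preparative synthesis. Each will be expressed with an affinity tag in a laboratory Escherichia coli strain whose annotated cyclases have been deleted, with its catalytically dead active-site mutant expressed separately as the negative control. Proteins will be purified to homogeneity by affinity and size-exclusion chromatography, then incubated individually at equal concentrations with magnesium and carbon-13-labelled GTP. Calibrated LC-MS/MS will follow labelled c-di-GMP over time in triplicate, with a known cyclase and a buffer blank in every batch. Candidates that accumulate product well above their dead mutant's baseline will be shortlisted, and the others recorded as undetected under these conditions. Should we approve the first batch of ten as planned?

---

Let's see what could put the wrong enzymes on this shortlist. Active cyclases will make c-di-GMP during expression, and many are known to carry it through purification at an inhibitory site. Their dead mutants would not, so carryover could look like synthesis. Here, though, carried-over product is unlabelled, and the student measures labelled product accumulating over time. A contaminating host cyclase is also unconvincing, given the deletions, two purification steps and separately expressed mutants.

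Could that bound product hide a good enzyme? Suppose we use 1 µM protein, bringing along perhaps 1 to 2 µM inhibitor. With an inhibition constant in the micromolar range, that could slow it appreciably. But even at one product per minute per enzyme, 99% inhibition leaves about 600 nM after an hour, comfortably above typical nanomolar LC-MS/MS detection. And preparative synthesis needs product approaching millimolar concentrations, so an enzyme silenced by its own small cargo would be an unattractive catalyst anyway.

What about GTP running out? With, say, 100 µM, a fast enzyme might finish before the first time point. That would blur its rate, but it would still sit far above its mutant and be shortlisted. The proposal asks only for that distinction.

Some candidates will need phosphorylation, a ligand or a membrane to form an active dimer, and others may carry a phosphodiesterase domain that destroys product as fast as it forms. Those would be serious objections if we were declaring them not to be cyclases. We are recording them as undetected under these conditions, which is accurate, and net accumulation in a simple mixture is the property we want. A failed reagent batch would show up in the known cyclase, and background in the blank.

I am confident that none of these undermines the stated purpose, although a shortlisted enzyme may still disappoint at scale. Ten candidates represent about two weeks of the four-month schedule, which is a reasonable first commitment. Yes, let's approve the batch as planned.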